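Dear student,

Counting chromosome copies is one use for Hi-C, which sequences contacts between stretches of DNA. Counting every read, however, makes the inactive X seem more abundant than its active partner, possibly because folding changes how many internal contacts are recovered. The state of a thing can affect how much of it we appear to have.

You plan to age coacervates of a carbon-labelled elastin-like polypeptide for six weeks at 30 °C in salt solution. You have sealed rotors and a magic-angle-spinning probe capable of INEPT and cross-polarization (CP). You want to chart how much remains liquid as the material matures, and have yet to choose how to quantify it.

Your material may also change state between counts, making equal amounts register unequally. INEPT area resembles the read count, and chain motion the folding. If motion quickens, you will overestimate the liquid remaining.

In disordered-protein droplets, INEPT can sharpen and increase for weeks despite solid accumulating, probably because the leftover liquid protein tumbles faster. Results vary among laboratories, and for your coacervates this is only a suspicion to test.

Hi-C users can discard the troublesome reads, but you will need a correction. Collect both spectra from the first hours until well after CP stops growing, and fit them independently. At each age, measure proton and carbon T2 and divide the INEPT area by exp(−tH/T2H − tC/T2C), where tH and tC are the total transfer delays. Plot raw and corrected areas together, and use the corrected ones to estimate the mobile population.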